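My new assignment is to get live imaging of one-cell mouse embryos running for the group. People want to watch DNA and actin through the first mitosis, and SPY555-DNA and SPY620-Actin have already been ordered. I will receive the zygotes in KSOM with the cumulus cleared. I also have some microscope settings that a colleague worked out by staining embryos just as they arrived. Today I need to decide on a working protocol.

Embryos delivered that way will still be inside the zona pellucida, and that is the first thing I should change. My instinct says a porous coat shouldn't matter to small molecules, but the reported experience is that zygotes label much better after its removal. If I skip this, I may end up chasing signal with dye and laser power and upsetting mitosis.

At the bench, I will start by moving only a handful into acid Tyrode's so that I can watch every one. As each zona goes, that embryo comes out and goes directly through several KSOM washes. They'll stick and damage easily, so I must pipette slowly.

Next comes the stain, which is 500 µL KSOM with SPY555-DNA diluted 1:1,000 and SPY620-Actin diluted 1:2,000, for 1.5 hours at 37°C under humidified 5% CO₂. I'll leave oil off, as that is said to give more consistent labeling. Afterward I wash into medium holding each dye at 1:1,500, transfer to the chamber in it, and finally cover with mineral oil. These are starting values that may not be optimal.

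What about my colleague's settings? They were tuned on intact embryos, so mine could saturate and receive more light than they need. I'll run my own zona-free pilot and leave room for the chromosomes to brighten as they condense. If anyone needs both preparations at one exposure, I'll set it on the brighter group and check that the other is usable.

I should also test the claim, since it rests on one lab's qualitative account and the acid itself might be responsible. I'll stain siblings both ways, image them identically without saturation, and divide zona-free by intact signal in each channel after subtracting background. Last, I'll compare division timing and cleavage against unstained embryos of both preparations, to see whether the acid or the imaging does harm.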